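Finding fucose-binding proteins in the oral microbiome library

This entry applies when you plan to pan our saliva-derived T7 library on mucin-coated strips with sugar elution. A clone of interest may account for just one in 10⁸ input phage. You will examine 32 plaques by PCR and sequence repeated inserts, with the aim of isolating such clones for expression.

1. Allow at least six rounds. A fucose binder this rare needs six or more on mucin to reach about 10%, so picking after three or four will probably miss it.
2. First spike a known binder into insertless phage at several ratios, including one in 10⁸, because rates for other binders and glycans aren't established.
3. Pan these mixtures with plaque PCR every round. The round giving about 10% shows what your protocol needs for that binder.
4. Pan the library for eight rounds, or more if the control requires, even when early plaques are negative.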